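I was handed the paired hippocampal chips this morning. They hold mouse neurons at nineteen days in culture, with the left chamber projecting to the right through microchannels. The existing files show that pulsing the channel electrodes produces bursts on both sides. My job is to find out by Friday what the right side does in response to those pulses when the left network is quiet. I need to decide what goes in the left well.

I need those axons excitable. Tetrodotoxin could creep into the channels despite counterflow and erase most evoked responses, and normal spontaneous firing on the right would falsely reassure me. I will instead put CPP and CNQX on the left, 50 µM each, to stop synaptically driven bursts while sparing conduction. I will keep the right level 2 mm higher, wait 20 minutes, and repeat a fresh baseline's pulse train. Since this is not established for every chip, I must see left responses vanish and right responses survive, counting 10–300 ms after each pulse.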